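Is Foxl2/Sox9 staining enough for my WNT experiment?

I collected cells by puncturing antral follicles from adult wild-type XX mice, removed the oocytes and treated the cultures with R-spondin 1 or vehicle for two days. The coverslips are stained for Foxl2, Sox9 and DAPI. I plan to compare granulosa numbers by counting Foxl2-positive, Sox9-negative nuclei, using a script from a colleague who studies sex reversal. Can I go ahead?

Yes. That definition causes trouble in sex-reversing fetal XY gonads, where raised WNT signalling can expand Pax8-low supporting-like cells that also express Foxl2. Your cells came from antral follicles of normal adult ovaries, so they were already granulosa cells before treatment, and that fetal population is absent. You don't need a Pax8 co-stain or sequencing. Set thresholds from negative controls, check the script against a few hand-counted fields, and count Foxl2-positive, Sox9-negative nuclei over equal, randomly chosen areas. Compare treatment with vehicle using independent cell preparations as your replicates.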